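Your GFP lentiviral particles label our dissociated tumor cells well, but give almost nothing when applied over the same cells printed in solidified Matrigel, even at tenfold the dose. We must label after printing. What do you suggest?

Lentiviral particles penetrate set Matrigel poorly, so raising the dose or adding polybrene rarely helps much. Print instead in Matrigel mixed 1:1 at 4°C with packed 0.5 wt% alginate microgels, which lets overlaid virus reach most organoids, though not necessarily every cell.

Stir 0.5 wt% alginate, 0.1 wt% calcium carbonate and 1:500 acetic acid (added dropwise) overnight at 1,000 rpm. Blend for one minute, strain through 100 µm and pellet at 20,000g for 20 minutes. Neutralize with two overnight medium exchanges and pellet again. Print near the surface, set at 37°C for 5 to 10 minutes, then add virus.

This is only established for breast cancer organoids, so pilot dose and exposure. Include pure Matrigel, no virus, and cells recovered from a print and then transduced. If recovered cells also fail, check their viability and try a fresh aliquot.

If you must keep pure Matrigel, print thinner features or channels, microinject beside the cells, or apply virus soon after gelation in minimal medium, expecting mainly local or surface labeling.

If your workflow allows it, you could also mix virus into the cold suspension immediately before printing, with appropriate biosafety containment. Try 1, 3 and 10 times your working dose, keep the added volume below about 10% so the gel sets, and read at 72 to 96 hours.

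AAV-GFP is much smaller and penetrates better, although it needs serotype testing and dilutes with division. For just a few days of tracking, CellTracker Green diffuses readily through gel.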